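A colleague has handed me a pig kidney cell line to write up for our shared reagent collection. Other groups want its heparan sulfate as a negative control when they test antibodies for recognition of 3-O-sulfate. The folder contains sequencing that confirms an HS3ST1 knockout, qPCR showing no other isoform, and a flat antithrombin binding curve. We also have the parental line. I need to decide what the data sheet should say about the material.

What stands out is that nothing in this folder measures 3-O-sulfate beyond the motifs antithrombin binds. Silent qPCR wells do not prove that other motifs are missing. The bulk of them could remain, and someone might reject a good antibody because it binds our supposed blank. Little is known about how this varies between cell lines, so I have to assay ours.

I'll protease-treat roughly four million cells from each line, spike in a carbon-13 recovery standard, then isolate the chains by anion exchange and desalt them. Next come labeled standards for several 3-O-sulfated motifs, heparin lyases I and II, labeled disaccharide standards, and 2-aminoacridone, in that order. I must ask for tetrasaccharides in the LC-MS/MS run, because many 3-O-sulfated sites never break down to disaccharides. Native area divided by standard area, times the spiked amount, gives each quantity.

After checking recovery and the other sulfation positions, I'll list each species, the total and the panel's limits. Meanwhile, the sheet will read, "This material lacks detectable antithrombin binding. Other 3-O-sulfated structures have not been measured."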